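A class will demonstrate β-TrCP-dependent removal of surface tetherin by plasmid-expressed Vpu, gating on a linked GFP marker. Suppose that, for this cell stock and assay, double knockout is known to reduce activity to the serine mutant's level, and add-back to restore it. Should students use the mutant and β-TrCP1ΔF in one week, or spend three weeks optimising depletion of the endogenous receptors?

Uneven transfection efficiency is little threat, because the GFP gate excludes untransfected cells.

The shorter plan does block a single docking site twice. Since either block can displace other partners, the pair ordinarily shows only that the motif is needed. With Vpu, ligase dependence differs among laboratories and has to be checked in the cells concerned.

That error requires the partner's role to be inferred from these two treatments. Here, knockout and rescue already establish it for the same cells and readout, and a knockdown would add only weaker evidence.

Take the one-week route. Transfect empty vector, Vpu, the mutant, and Vpu plus ΔF, and express each sample's surface tetherin relative to empty vector.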